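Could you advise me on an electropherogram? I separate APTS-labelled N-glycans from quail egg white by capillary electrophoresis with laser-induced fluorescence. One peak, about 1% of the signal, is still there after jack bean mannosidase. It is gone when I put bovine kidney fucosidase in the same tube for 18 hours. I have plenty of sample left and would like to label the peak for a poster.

Most people would simply label it fucosylated, but that fucosidase can carry β-N-acetylglucosaminidase at up to roughly 0.2%. Over 18 hours, this could strip a protective GlcNAc from a glycan lacking fucose, leaving mannosidase to erase the peak, whatever instrument you use.

Treat fresh sample with glucosaminidase alone, and read movement as terminal GlcNAc. Then get a mass, and claim fucose only if the composition includes its 146.06 Da. Contamination is a likely route rather than a proven one, so see whether your vial also uncaps a non-fucosylated, GlcNAc-ended standard.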